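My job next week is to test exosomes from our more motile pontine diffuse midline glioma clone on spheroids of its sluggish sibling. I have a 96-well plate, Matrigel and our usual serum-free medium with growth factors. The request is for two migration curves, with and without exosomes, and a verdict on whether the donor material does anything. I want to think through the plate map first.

Each point on those curves will be the area covered by cells that are secreting exosomes as they move. With siblings like ours, adding donor exosomes leaves the curve indistinguishable from the control. Once GW4869 has lowered secretion and slowed the cells, however, the same addition wins back part of the lost migration. Saturation by their own exosomes is just one possible explanation. Whatever the cause, two overlapping curves wouldn't justify calling the material inactive.

So I need four curves from one plate: DMSO, DMSO with exosomes, GW4869, and GW4869 with exosomes. First I'll check that 10 µM reduces vesicle output and leaves this clone healthy. The drug will stay in, and I'll replenish exosomes at 10 µg of protein per mL every other day. Each day's migrated area gets divided by the spheroid's day-zero area.

The gap between the two drug curves is what counts, even if both lie below DMSO. If exosomes lift that curve, my verdict will be that they help inhibited cells migrate. I'm mapping the plate for four groups.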